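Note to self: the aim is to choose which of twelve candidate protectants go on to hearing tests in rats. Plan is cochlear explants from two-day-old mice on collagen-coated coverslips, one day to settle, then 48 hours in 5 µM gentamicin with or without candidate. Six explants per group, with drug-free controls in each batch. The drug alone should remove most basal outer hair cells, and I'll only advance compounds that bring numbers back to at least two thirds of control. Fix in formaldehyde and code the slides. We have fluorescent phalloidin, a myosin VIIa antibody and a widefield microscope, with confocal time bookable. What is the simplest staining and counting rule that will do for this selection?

The decision is whether a compound lifts basal outer hair cells from a small minority to at least two thirds of control. A 300 µm stretch holds roughly 110 of these cells, so I am separating perhaps 25 survivors from 75. If explants vary by 15 to 20 percent of control, six give a standard error of about 6 to 8 points. Miscounting a few cells matters little beside that, so confocal stacks would add hours without changing many decisions.

Position could matter more, because gentamicin damage falls steeply towards the apex. Drifting along the coil could imitate protection, so the counting site must be fixed by distance before I look at survival.

Phalloidin also stains supporting cells, but their flat scars look quite different from a cuticular plate carrying a bundle. Bundles stand several micrometres above the surface and should be resolved in widefield by focusing through them. Most cells killed during 48 hours should have been replaced by scars, while replacement by new hair cells should be negligible over that time.

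Myosin VIIa would reveal living cells that have lost their bundles, which phalloidin could miss. That would matter in a study of cell death, but these compounds are going on to hearing tests, and a cell without a bundle cannot transduce sound. Leaving such cells out suits the purpose, and the antibody would add little to the selection.

I will use phalloidin alone on the widefield microscope, counting outer hair cells with a cuticular plate and a recognisable bundle across all three rows of one 300 µm segment, centred a fifth of the way from the basal end. Each coded explant gives one value, and a compound advances if its mean reaches two thirds of the same batch's drug-free mean. My one check is that gentamicin alone removed most cells at that site, without which I will repeat the batch. I am confident this will pick out strong protectants, though compounds within about ten points of the cutoff could fall either way.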